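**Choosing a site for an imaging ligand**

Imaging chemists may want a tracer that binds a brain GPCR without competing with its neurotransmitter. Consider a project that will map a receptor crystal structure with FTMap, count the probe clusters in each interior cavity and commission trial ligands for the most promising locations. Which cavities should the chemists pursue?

Cavities should be compared within the structure. The soluble-protein requirement of 16 clusters excludes a sizeable minority of true GPCR allosteric sites, some of which attract only ten or so.

Map the helical domain with FTMap and FTSite, and retain the three leaders from each. Also retain pockets reaching the top three after hot spots less than 5 Å apart are summed, an aid demonstrated only at some known sites. Ranking's successes come mostly from modulator-bound structures and do not establish tracer suitability. Discard neurotransmitter and lipid sites, then measure ligand binding at the rest.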